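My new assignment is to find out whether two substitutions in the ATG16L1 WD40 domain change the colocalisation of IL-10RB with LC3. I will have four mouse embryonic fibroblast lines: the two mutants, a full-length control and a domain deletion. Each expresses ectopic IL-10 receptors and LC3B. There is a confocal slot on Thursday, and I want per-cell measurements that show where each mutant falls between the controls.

The obvious move is to add IL-10, fix and compare. That would waste Thursday, because internalised IL-10RB hardly overlaps with LC3 after ligand alone, even in full-length cells. All four lines need bafilomycin A1 first. Then full-length overlap is substantial and the deletion sits below it.

There is no settled optimum, so I will start at 100 nM for 90 minutes and add 50 ng/ml IL-10 for another 30 without removing the drug. Some coverslips will get only bafilomycin. If those have as many double-positive vesicles per cell, I cannot say IL-10 caused the overlap.

From each cell I need the LC3-positive fraction of receptor vesicles, plus a shifted-channel value for chance. I also need total vesicle counts, since the deletion has fewer early receptor vesicles and its defect may not be specific to LC3.

If the controls run together, I will change dose or timing. If they come apart, I will calculate (variant − deletion)/(full-length − deletion) for both mutants and present it as overlap under bafilomycin.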